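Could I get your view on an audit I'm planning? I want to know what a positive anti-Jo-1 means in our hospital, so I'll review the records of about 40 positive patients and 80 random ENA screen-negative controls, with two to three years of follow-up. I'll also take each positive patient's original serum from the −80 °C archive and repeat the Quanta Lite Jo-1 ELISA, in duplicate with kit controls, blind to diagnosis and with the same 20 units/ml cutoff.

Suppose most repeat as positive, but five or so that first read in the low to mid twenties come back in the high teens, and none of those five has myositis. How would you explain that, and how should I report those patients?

One possible explanation is loss of antibody in storage. Moving from 23 to 18 units/ml would require a fall of about 20%, but IgG is stable for many years at −80 °C and tolerates a few thaws. Such a loss is unlikely, and it should also lower the stronger positives.

A change in kit lot or calibration is more plausible, since a shift of a few units would suffice. Plotting repeat against original values for all 40 sera would reveal a general downward shift, although it would not identify the cause.

Ordinary imprecision needs neither explanation. Between-run variation of roughly 10–20% readily carries results in the low twenties across a cutoff of 20. These patients were selected for reading positive, so they include some whose first measurement was high by chance, and their repeats will tend to regress downwards. Because only positives are retested, crossings in the other direction remain unseen. The absence of myositis also fits, as weak anti-Jo-1 reactivity is much less predictive than strong reactivity.

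The likeliest explanation is therefore borderline, probably nonspecific reactivity combined with normal assay variation. The five should be reported as "initially weak positive, negative on repeat, no myositis during follow-up", with both values and any interstitial lung disease or arthritis recorded, since antisynthetase syndrome can occur without myositis. They should stay in the positive group for the main predictive value, because the original result is what clinicians received and removing them would flatter the test. A secondary analysis can show predictive value by antibody level and repeat status. The pattern supports cautious interpretation and confirmation of weak positives, although five patients are too few to establish a new cutoff.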